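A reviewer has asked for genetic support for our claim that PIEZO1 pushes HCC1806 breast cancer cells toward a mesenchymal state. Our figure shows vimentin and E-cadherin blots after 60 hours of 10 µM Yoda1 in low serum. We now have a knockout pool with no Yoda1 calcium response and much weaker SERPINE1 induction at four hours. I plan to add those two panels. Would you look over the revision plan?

Your claim concerns proteins at 60 hours, so the essential panel is that blot in the knockout. It may well be flat, as PIEZO1 loss often prevents responses lasting several days. However, prolonged Yoda1 may act elsewhere, and proteins can keep responding despite absent calcium signals and weakened transcripts. Published outcomes conflict, so let your cells decide.

1. Repeat the treatment in low-passage knockout and scrambled cells, adding lower doses and matched vehicles, on at least three independent occasions. Compare baselines.
2. Genotype the pool, verify calcium loss at 10 µM each passage, and check ATP and EGF responses.
3. Give each marker its own value of R = log(treated/vehicle in knockout) / log(treated/vehicle in scrambled), where zero is complete dependence and one is none. Show uncertainty, especially for weak control responses, and test the genotype-by-treatment interaction within experiments.
4. Corroborate with siRNA.

Limit the revised claim to what knockout removes. Describe any remainder as unexplained until validated null clones separate off-target action from functional cells left in the pool.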